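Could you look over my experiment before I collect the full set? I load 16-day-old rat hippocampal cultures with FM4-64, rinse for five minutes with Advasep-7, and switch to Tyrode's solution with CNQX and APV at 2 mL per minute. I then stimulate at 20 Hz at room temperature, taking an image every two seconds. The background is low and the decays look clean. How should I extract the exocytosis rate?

Your Advasep-7 is gone by the time the vesicles fuse. The rinse lowers background, but it cannot capture dye exposed during stimulation. FM4-64 clings to membrane despite perfusion and can be retrieved with it. If each fusion sheds only half its dye, your rate will be about half the true one.

Keep 1 mM Advasep-7 in the Tyrode's solution, with your blockers, through the baseline and every train. Then compare FM4-64 alone, FM4-64 with scavenger, and the faster-dissociating FM2-10 with scavenger. The last two should match. If FM2-10 is quicker, improve clearance first. Labs have not all seen the same behavior, so run this on your own cultures.

Record a few minutes of baseline, and discard runs fading more than about 1.5% per minute. End with 100 seconds at 20 Hz, subtract what remains, and normalize to baseline. In 20-second windows, divide the loss rate by the starting fluorescence, and fit one exponential only if that value holds steady. Expect a time constant near 30 seconds, mainly reflecting recruitment of reserve vesicles.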